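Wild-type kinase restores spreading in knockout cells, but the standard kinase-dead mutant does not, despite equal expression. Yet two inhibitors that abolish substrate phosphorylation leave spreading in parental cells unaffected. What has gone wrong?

Probably nothing has gone wrong. My best bet is that spreading needs the kinase protein but not its catalytic activity, and that the mutant has lost more than catalysis. The standard mutation replaces the conserved ATP-binding lysine, which can also disturb nucleotide binding, conformation and partner interactions. An inhibited wild-type protein can keep its shape and scaffold normally, and equal bands on a blot don't show that the mutant does.

The best test is to inactivate the kinase another way. Change the catalytic-loop aspartate to asparagine, which usually preserves ATP binding. Two active-site mutants can share a defect, so also change a single activator contact in another domain, if your kinase has one, or delete the kinase domain while keeping the interaction domains whole. Confirm that substrate phosphorylation is lost, and repeat the rescue at near-endogenous expression. If any verified inactive variant restores spreading, activity is probably dispensable, even if the others fail. Comparing localisation and binding to a known partner may then show what is wrong with the original, and it's worth resequencing that plasmid too.

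The next possibility is that inhibition is incomplete during the assay. A little residual activity may suffice, or the relevant substrate may be less sensitive than the one you blot. Keep the drug present through detachment, suspension and replating, and measure phosphorylation in the spreading cells themselves, ideally including an autophosphorylation site. Timing could also matter, because the mutant cells have lacked activity for days, so compare a one-hour pretreatment with 48 to 72 hours. A defect that appears only after long treatment, in otherwise healthy cells, suggests a slower role such as maintaining expression of adhesion proteins.

While you clone, put both inhibitors on the knockout cells rescued with wild type. This is the quickest check, because your drug and mutant results currently come from different backgrounds. If the drugs block that rescue, the parental cells probably have a compensating pathway that the knockout line lacks, and you should test a second clone. If the cells still spread, the mutant remains the main suspect, and I wouldn't describe spreading as kinase-dependent on its evidence alone.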